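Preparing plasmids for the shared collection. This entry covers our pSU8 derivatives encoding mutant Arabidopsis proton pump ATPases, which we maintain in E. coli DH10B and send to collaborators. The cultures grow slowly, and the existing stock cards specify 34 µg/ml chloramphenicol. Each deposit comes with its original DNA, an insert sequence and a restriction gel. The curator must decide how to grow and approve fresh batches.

A correct insert band can accompany an altered backbone. With burdensome inserts, routine chloramphenicol doses can select host IS10 inserted just upstream of cat, adding 1.3 kb. DH10B can supply this element despite its listed genotype.

1. Transform and grow at about 10 µg/ml, because firmer selection favours the enlarged plasmid. Go higher only as needed to suppress untransformed DH10B.
2. Save the original DNA and minimise passages, because altered copies can accumulate with growth.
3. Separate insert from backbone using enzymes that leave IS10 uncut, so that any gain appears in one fragment. A shift from 2.3 to 3.6 kb suggests insertion, and both bands indicate a mixture.
4. Amplify and sequence the cat promoter region, because IS10 flanked by a 9 bp duplication confirms the cause.
5. Replace affected batches from a clean clone at the low dose, because reducing the antibiotic will not undo an insertion.
6. Check every variant, including for deletions, because one substitution can change stability. The risk for these plant genes is extrapolated from a few other constructs.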